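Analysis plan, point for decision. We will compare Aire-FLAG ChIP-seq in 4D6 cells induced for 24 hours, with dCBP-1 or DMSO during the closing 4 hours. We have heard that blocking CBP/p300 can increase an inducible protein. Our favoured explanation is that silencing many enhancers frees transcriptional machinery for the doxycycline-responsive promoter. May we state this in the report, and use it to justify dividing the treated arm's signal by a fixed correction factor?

We will do neither. The established observation is that 4D6 cells accumulate slightly more inducible Gal4DBD-CTT, a fusion containing Aire's CBP/p300-binding tail, over 24 hours of dCBP-1 or A-485. Because both compounds do this, it is not a quirk of one drug, but that does not identify a mechanism. Freed machinery is a guess, and the effect could instead be confined to proteins that bind CBP/p300. An increase in Aire after only 4 hours of degradation is itself tentative.

A fixed divisor would assume both that increase and a proportional effect on ChIP signal. Spike-in scaling is no substitute, as it does not adjust for protein quantity.

We will quantify whole-cell and nuclear Aire by triplicate immunoblot at equal doxycycline on the study schedule, verifying degradation alongside. Equal levels will mean equal doses. A real excess will trigger titration of the treated arm, beginning at 0.55 μg/ml doxycycline with 0.25 μM dCBP-1, versus 1 μg/ml with DMSO. The report will give the measured levels without assigning a cause, and occupancy will be analysed in matched samples only.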